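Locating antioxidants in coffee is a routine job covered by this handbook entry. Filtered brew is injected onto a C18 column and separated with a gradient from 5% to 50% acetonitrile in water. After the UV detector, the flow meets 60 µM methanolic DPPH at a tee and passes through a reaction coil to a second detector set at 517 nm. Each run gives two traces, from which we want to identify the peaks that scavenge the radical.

Rejecting these runs for using too little DPPH would throw away valid data. Millimolar reagent is called for when DPPH travels through a reversed-phase column in a water-rich gradient, which reduces part of it. On this instrument it enters after the column, so keep it at 60 µM and process the traces normally.

1. Run a solvent blank through the full gradient, because changing solvent composition can shift the 517 nm baseline.
2. Inject Trolox and measure the delay between its UV peak and its dip at 517 nm. This confirms that the reagent responds and gives the transit time between detectors.
3. Shift the coffee traces by that delay, so that each dip lines up with the peak responsible.
4. Integrate dips that are absent from the blank, since these mark bleaching by sample components. Convert them to Trolox equivalents with standards run under identical conditions.
5. Report the coil residence time with the results, because slow scavengers may give only small dips before leaving the coil.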